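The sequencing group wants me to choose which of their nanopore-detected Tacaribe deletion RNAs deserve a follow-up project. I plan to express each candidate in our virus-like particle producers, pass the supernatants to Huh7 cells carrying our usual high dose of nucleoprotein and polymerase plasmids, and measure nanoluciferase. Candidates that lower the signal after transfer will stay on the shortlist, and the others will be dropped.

That shortlist could exclude real inhibitors. With so much nucleoprotein and polymerase, Huh7 targets largely fail to show Tacaribe deletion RNA interference, even though the supernatant has less minigenome.

I need untransfected targets next to the boosted ones. They will be fainter, so I will dilute candidate-free supernatant and verify that the light declines with it, staying clearly above post-wash carryover and the background from producers lacking polymerase. With that confirmed, the untransfected wells will decide which candidates we keep.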